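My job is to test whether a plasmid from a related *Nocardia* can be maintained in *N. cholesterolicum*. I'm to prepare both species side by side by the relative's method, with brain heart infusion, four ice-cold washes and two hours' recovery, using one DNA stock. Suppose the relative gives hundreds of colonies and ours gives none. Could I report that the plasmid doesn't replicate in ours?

Identical handling looks fair, but the handling was developed for only one of the two. A condition that leaves one organism as free cells can make another cohere, and cells packed together are probably harder to deliver anything into. A failure of entry then resembles a failure of whatever should follow entry.

For me, that condition is the ice. *N. cholesterolicum* can clump badly when washed cold and transform poorly, probably because the clumps block DNA and distort exposure to the pulse. I could wrongly declare a narrow host range. The relative's colonies would vouch for the DNA, but say nothing about our cells.

So no, I couldn't report that. Room-temperature washing can give this species fewer clumps and far more transformants, and although that's known from only one strain, it's where I should start. I'll harvest at 15 °C, wash three times in water and once in 10% glycerol at room temperature, and ice just the finished suspension. Before interpreting an empty plate, I'll want dispersed cells under the microscope and colonies from a plasmid known to work in ours.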